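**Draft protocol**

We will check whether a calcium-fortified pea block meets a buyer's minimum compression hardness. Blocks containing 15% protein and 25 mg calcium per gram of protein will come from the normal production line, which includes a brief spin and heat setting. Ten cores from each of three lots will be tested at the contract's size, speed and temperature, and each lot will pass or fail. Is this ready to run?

**Comments**

Hardness varies with test conditions, but the contract fixes those.

A score with several contributors can mislead when it is credited to just one. Here calcium may weakly gel the mix and trap air, which heat merges into voids, so low hardness could be mistaken for a weak protein network.

That mistake requires a claim about the network, and you are making none. The buyer specifies the hardness of the block as manufactured. A block softened by holes fails just as truly as one softened by anything else. Run it as drafted:

1. Take cores at random positions, keeping any that contain holes.
2. Compress them under the contract conditions.
3. Compare each lot with the minimum and report pass or fail.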